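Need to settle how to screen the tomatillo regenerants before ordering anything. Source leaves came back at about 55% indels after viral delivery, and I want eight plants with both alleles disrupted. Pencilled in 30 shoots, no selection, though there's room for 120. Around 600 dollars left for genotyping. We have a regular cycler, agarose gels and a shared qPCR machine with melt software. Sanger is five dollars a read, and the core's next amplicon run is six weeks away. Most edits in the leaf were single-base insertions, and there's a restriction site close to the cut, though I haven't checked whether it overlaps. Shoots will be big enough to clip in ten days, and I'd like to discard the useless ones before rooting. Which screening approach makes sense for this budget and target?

I'd use a PCR digest to discard shoots with wild-type alleles, then Sanger the survivors, provided the restriction site spans the cut. Check that today by inserting your common extra bases into the sequence at the cut, three bases upstream of the PAM for SpCas9, and seeing whether the site is destroyed. A site that is merely nearby won't work.

I'd also raise all 120 shoots. Your 55% would give about 30% biallelic plants if alleles were edited independently, or nine from 30, but unedited cells often regenerate better and some edits will be in frame. Plan on 10 to 15%, screen in batches, and stop when you have about ten.

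- If the site works, amplify 400 to 600 bases with the cut off center, digest, and run on 2% agarose. Keep shoots whose product stays uncut. Include wild type in every run, because a failed digest looks like a knockout. Allow roughly $200 for PCR and enzyme, $150 for 30 reads, and the rest for confirmation.
- If it doesn't, go straight to Sanger in batches of 24, decoding with ICE or DECODR against a wild-type trace. After PCR and cleanup, you can afford about 80 shoots with a few reads to spare. If the first batch gives fewer than three knockouts, add a cheap prescreen, such as a dCAPS primer that creates a site across the cut.
- Melt analysis is my last choice, since homozygous single-base insertions can look like wild type. It needs a short amplicon, a saturating dye and a second run spiked with wild-type product.

The amplicon run comes too late for culling. Use the next ten days to test your assay on source leaf and untreated DNA, and sequence the untreated plants, since tomatillo is heterozygous and natural variants can confuse any of these methods.

Keep shoots with two frameshifts and no wild-type signal, then confirm on a new leaf after rooting to catch chimeras. Hold a few heterozygotes until you have eight.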